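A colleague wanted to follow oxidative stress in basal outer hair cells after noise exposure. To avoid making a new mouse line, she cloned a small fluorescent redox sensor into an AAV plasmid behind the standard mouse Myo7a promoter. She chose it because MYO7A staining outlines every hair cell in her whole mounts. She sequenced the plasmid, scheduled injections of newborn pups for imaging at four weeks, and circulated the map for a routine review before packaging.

The promoter should be changed before packaging. Her antibody recognizes several MYO7A isoforms, but the fragment she cloned follows only the canonical one. That isoform is abundant in inner hair cells, modest in apical outer hair cells and nearly absent from basal ones, which apparently use another transcription start. Waiting four weeks will not help, because the gradient persists. Viral versions of this promoter also express inconsistently in outer hair cells.

She could build CAG, a loxP-flanked stop cassette, the sensor and polyA, in that order, confirm that the insert fits in AAV, and inject Atoh1-Cre pups. If she needs wild-type animals, Myo15 or Pou4f3 regulatory elements are candidates. These options come from general practice, so each needs a pilot.

At four weeks, she should image apical, middle and basal turns with identical settings and score inner and outer hair cells separately. For each group, she should record the fraction positive and the sensor's expression divided by MYO6 staining. Only signal in basal outer hair cells justifies starting the noise exposures.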